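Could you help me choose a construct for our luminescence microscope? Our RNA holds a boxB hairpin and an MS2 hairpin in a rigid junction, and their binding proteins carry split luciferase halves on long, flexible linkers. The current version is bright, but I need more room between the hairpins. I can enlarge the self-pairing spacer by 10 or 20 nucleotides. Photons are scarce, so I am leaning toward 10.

Light from a rigid tag depends on which way its hairpins face, and a helix turns about 33 degrees per base pair. Your inserts supply both strands, so halve them. Ten nucleotides give about 165 degrees, which can leave you at background despite flexible linkers. Twenty give about 330 degrees, nearly restoring alignment, and the extra distance should only dim the signal. Favor 20. This rule comes from one scaffold family, so confirm the pairing by folding, then image additions of 0 to 24 nucleotides at matched RNA amounts to find your rebound.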